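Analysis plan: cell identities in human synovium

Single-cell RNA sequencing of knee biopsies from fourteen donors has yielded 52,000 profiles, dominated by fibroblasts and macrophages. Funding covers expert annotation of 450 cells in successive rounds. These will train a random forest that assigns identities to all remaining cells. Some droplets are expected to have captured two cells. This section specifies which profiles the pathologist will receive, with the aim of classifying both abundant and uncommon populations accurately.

A common precaution is to dodge doublets by annotating near the 75th uncertainty percentile, but on filtered data this tends to underperform even random sampling. We will therefore remove doublets before selection. Each round, unlabeled cells will be ranked by the entropy of their predicted probabilities, H = −Σ p log₂ p, and the top ten annotated before retraining. The pathologist may veto individual artifacts, but no uncertainty ceiling will apply. Because the benefit is unestablished under heavy contamination, frequent vetoes will prompt us to revisit the filtering.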